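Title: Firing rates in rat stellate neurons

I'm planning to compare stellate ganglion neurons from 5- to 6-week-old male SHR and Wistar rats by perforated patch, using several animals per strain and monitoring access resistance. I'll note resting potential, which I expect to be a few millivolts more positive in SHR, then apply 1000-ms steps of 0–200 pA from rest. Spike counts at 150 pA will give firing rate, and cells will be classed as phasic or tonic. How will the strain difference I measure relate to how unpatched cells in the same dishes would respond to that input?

Perforated patch largely preserves the cytoplasm, including the second messengers and calcium buffering that regulate M-current and other determinants of firing in sympathetic neurons. With stable access resistance and a good seal, the cells should behave much as they did before patching.

One might ask whether the more positive SHR resting potential inactivates sodium channels and so understates SHR firing. A few millivolts could reduce availability somewhat, but that would distort your comparison only if the recording had created the depolarization. Unpatched SHR neurons sit at their own resting potential too, with the same inactivation and the same head start towards threshold. Stepping from rest includes both effects, as it should. Holding both strains at a common voltage would answer a different question, namely how much of the difference depends on resting potential.

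Spike counts during the one-second, 150 pA step give firing rate directly in hertz, and the remaining steps will show whether the difference holds across inputs. Apply one phasic or tonic criterion to both strains, and account for cells being nested within animals in the analysis.

Your measured strain difference should therefore be a good estimate, in direction and approximate size, of how unpatched cells in those dishes would respond to the same current. If SHR neurons fire more spikes and are more often tonic, you can read that as greater excitability of those cultured neurons.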